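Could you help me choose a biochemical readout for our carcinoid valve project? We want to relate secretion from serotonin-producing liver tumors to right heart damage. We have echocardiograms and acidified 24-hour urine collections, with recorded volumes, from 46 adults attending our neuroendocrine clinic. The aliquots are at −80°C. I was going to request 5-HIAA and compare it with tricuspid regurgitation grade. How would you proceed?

Go ahead with 5-HIAA. The marker can mislead in mice with these tumors, where it may stay near control values despite valve remodeling, and urinary serotonin relative to creatinine can work better. Even that finding varies among laboratories, so pilot both analytes if you ever add mice. Your samples come from patients, who convert most of their serotonin to 5-HIAA, and it remains the standard marker for them.

1. Confirm that each collection was complete, using the recorded times, volume and total creatinine. Missed urine lowers the apparent daily output, so flag doubtful collections before seeing the results.
2. Review diet around the collection. Bananas, pineapple, walnuts, avocados and 5-hydroxytryptophan supplements can raise the result. Record medications too, especially somatostatin analogues and telotristat, which lower it.
3. Note kidney function, because renal impairment can reduce urinary excretion.
4. Send the aliquots for a validated HPLC or LC-MS/MS assay with quality controls. Ask the laboratory to confirm that the storage time is acceptable and to dilute and repeat anything above its calibration range.
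5. Calculate daily excretion as 5-HIAA concentration (µmol/L) × urine volume (L per 24 hours). Interpret it against that laboratory's reference interval.
6. Pair each collection with the nearest echocardiogram. Have the tricuspid and pulmonary valves graded by someone who has not seen the chemistry.
7. Plot excretion on a logarithmic axis against regurgitation grade, and report a Spearman correlation with its confidence interval. Check whether the picture changes when you omit doubtful collections or patients with poor kidney function.

When you interpret the plot, remember that valve damage accumulates over time, whereas a collection reflects one day. A treated patient can have modest excretion now and severe disease from earlier exposure, so retrieve older 5-HIAA values where you can.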